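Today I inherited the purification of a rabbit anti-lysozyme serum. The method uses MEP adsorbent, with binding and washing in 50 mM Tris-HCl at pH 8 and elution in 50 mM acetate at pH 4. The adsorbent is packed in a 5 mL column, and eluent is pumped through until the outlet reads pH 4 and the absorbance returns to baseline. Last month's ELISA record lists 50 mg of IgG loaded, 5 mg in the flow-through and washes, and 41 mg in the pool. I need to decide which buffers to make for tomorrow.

The one thing I want to think about is whether that acetate is strong enough. It can fall short in batch work with concentrated magnetic MEP particles, where a single portion of weak buffer may leave most of the antibody bound. In that setting I would try 0.5 M acetate at about 20 mg/mL of particles before lowering the pH.

This is a packed column, though. Fresh buffer keeps arriving, carries released protein away and brings the whole bed to pH 4. The record agrees, since release was 41/(50 − 5), or about 91%. Stronger acetate has little left to recover and could bring more albumin into the pool.

I will therefore make both buffers as written. Tomorrow I will equilibrate, load the clarified serum, wash with Tris and collect fractions in 50 mM acetate, then neutralize the antibody peak. Results with MEP are not uniform between labs, so I will confirm this run with the routine IgG balance and a gel. I see no reason to change the method.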